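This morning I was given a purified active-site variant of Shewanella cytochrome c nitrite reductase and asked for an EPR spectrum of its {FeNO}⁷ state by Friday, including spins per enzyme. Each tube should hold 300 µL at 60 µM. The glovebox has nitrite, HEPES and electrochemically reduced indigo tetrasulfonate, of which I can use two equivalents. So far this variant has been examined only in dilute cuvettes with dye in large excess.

My chief problem is keeping NO on the iron. Excess dye hides NO loss by remaking the complex, but two equivalents will soon be consumed. Nitrite and dye alone might fill just a third to a half of the sites. A large dose of NO donor after reduction should force the equilibrium back toward bound NO. Cutting nitrite to conserve electrons is untested and could slow formation if the mutation has raised Km.

I also need patience. Variants can take upward of an hour, apparently because the proximal ligand must slowly detach to pull the reduction through.

1. I will make 20 mM DEANO (diethylamine NONOate) in anaerobic dilute NaOH, at pH 11 or above, so that it holds its NO until neutralized.
2. I will rehearse the ratios below with 10 µM enzyme in a capped 1 mm cuvette. Absorbance should rise at 375–380 nm and fall near 410 nm, and the plateau after donor addition sets my freezing time. Dye color is a poor guide because it also tracks turnover.
3. I will combine enzyme, nitrite and reduced dye in 273 µL of anaerobic 50 mM HEPES, pH 7, to give 60 µM, 2 mM and 120 µM at the final 300 µL. I will make two such samples.
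4. After 30 minutes, I will add 27 µL of buffer to one and freeze it.
5. The other gets 27 µL of DEANO, giving 1.8 mM. It stays capped for 60 minutes, or until my rehearsed plateau time, before anaerobic freezing.
6. I will record both near 100 K at nonsaturating power, where the other hemes do not contribute, and compare double integrals with Cu-EDTA.

The donor should boost intensity while barely altering shape. A sharp triplet at g = 2.01 with a broad feature near 2.07 would indicate five-coordinate nitrosyl, and I will simulate any six-coordinate share in both tubes.

Evidence for full occupancy is thin, so my own count must settle it. My report will also say that this species may lie outside the catalytic cycle.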